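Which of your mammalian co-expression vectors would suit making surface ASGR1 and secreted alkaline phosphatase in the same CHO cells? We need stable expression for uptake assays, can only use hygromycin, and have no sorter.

The best fit is a two-promoter vector with EF-1 alpha driving ASGR1 linked by an IRES to hygromycin resistance, and a separate cassette driving secreted alkaline phosphatase (SEAP). Tying resistance to the receptor transcript means that most survivors express ASGR1 without sorting, while SEAP is easy to screen in the medium. I can't confirm a stock catalogue number here, so request that layout, as a custom build if necessary.

A single ASGR1-T2A-SEAP-IRES-hygromycin transcript, with SEAP keeping its signal peptide, is an alternative if keeping both genes linked matters most. Put ASGR1 first, because a type II protein placed after a secreted protein and 2A can lose nearly all surface display while secretion looks normal. That isn't established for ASGR1, so compare both orders by transient transfection and surface staining before selection. ASGR1-first leaves a 2A remnant on the C terminus, which carries the binding domain, so also check uptake against untagged ASGR1. If you already have Flp-In CHO cells, a compatible hygromycin vector gives fairly uniform pools with less screening.

Run a kill curve from 100 to 1,000 µg/mL hygromycin, expecting to use roughly 250 to 600. Transfect plasmid linearized in the backbone, start selection at 48 hours, and continue for about two weeks. Freeze some of the pool, then plate at 0.5 cells per well in three 96-well plates. Screen supernatants for SEAP after heating at 65°C for 30 minutes to reduce background phosphatase. Stain 12 to 24 positive clones for surface ASGR1, and keep three that remain stable over ten passages.

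Confirm uptake with a fluorescent triantennary GalNAc ligand in calcium-containing medium, using parental cells and excess unlabeled ligand as controls. An EDTA wash removes surface-bound ligand. ASGR1 alone can support uptake, but high-affinity binding of natural asialoglycoproteins generally also needs ASGR2, so settle your ligand before ordering.

Because SEAP is a glycoprotein, any poorly sialylated fraction could compete for the receptor, so wash the cells into fresh medium just before each assay.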